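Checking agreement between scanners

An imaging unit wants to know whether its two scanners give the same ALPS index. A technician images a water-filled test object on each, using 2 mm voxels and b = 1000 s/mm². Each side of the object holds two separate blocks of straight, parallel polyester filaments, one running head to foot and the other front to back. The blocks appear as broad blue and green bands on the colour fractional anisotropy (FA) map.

A hasty result would blame the scanners for a difference caused by tilting the object or sampling the edge of a block. The index uses diffusivities along fixed axes, so alignment and placement deserve the most care here.

In a brain there would be a further concern. Left–right axons can mingle with the main tracts and elevate Dxx while colour and FA look normal. Regions are then best chosen on a map darkened wherever the middle eigenvalue exceeds about 1.8 times the smallest. This object, however, consists of separate blocks of parallel filaments, none running left to right. There is no second population to avoid, and the ordinary colour map is the right guide.

1. Let the object reach room temperature, and record that temperature. Align its blocks with the scanner axes and confirm the position on the localiser.
2. Acquire matching protocols on both machines. Repeat each several times, repositioning between scans, to establish how much a single scanner varies.
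3. Apply the same distortion correction and tensor fit to every dataset.
4. Select a slice through the middle of the blocks. Centre a 2 × 2 voxel region in each blue and each green band, away from bubbles and surrounding water. Use corresponding positions throughout.
5. Read the mean Dxx and Dyy from the blue region and the mean Dxx and Dzz from the green region.
6. For each side, evaluate (Dxx,blue + Dxx,green)/(Dyy,blue + Dzz,green).
7. Compare the average difference between machines with the variation among repeats.

All four diffusivities are perpendicular to the filaments, so evenly packed blocks should give a value near 1. A persistent departure calls for checks of alignment, packing, noise and gradient calibration. Agreement supports the consistency of the scanners on this object, but says nothing about whether the index reflects fluid clearance in people.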